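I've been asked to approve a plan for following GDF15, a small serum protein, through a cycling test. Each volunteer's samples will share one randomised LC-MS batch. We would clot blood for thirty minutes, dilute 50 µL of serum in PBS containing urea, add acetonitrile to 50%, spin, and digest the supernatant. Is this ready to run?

Instrument drift is the obvious worry, but randomising within one batch keeps it from masquerading as a time course.

I'm more interested in our keeping one fraction and letting it speak for the whole. A separation selects by physical behaviour, and target molecules that behave the wrong way never get counted. HIV envelope protein captured with a shape-sensitive antibody looks more completely coated in sugars than the full population, possibly because molecules missing sugars fold badly and escape capture.

Our selection is for solubility. Whatever GDF15 precipitates is missed, so concentrations would read low, and losing the resting values below detection would leave no baseline.

The plan needs changing. Salt lowers the acetonitrile percentage at which small proteins fall out, an unexplained effect that closes the gap between them and albumin. Nor does 50% clear albumin well. I'll specify 50 µL of water and 150 µL of acetonitrile per aliquot, giving 60%, and leave the unfolding to the solvent, without urea. Since serum brings its own salt, I'll first test 45–70% in five-point steps, following albumin and GDF15 in both fractions.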